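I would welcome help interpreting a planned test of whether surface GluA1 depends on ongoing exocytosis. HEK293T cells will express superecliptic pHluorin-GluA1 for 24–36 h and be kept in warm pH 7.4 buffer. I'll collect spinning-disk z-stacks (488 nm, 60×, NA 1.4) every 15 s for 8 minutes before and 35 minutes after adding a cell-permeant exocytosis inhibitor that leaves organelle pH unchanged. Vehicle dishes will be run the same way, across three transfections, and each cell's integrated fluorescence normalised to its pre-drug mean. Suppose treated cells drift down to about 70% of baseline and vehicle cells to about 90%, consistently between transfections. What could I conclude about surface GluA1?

Let's imagine we concluded that surface GluA1 falls, and were wrong despite well-behaved vehicle dishes. What could have fooled us?

We might first blame bleaching, since we take about 170 stacks per cell. But vehicle cells get the same exposure and lose only 10%, including any other drift. To reach 70%, the drug would have to roughly triple the bleaching rate. Nothing suggests that it is a photosensitiser, so bleaching accounts for the shared decline and is a poor explanation for the gap.

The step our vehicle can't check is equating whole-cell fluorescence with surface receptor. Superecliptic pHluorin is dark in acidic vesicles but fluoresces in the nearly neutral endoplasmic reticulum, and HEK293T cells overexpressing GluA1 can hold a good deal there. Could that pool produce our drop? Acidification would be the obvious route, but this inhibitor leaves organelle pH unchanged. Otherwise, the drug would have to empty much of the reticulum pool within 35 minutes, which is not what we expect from blocking exocytosis. More plausibly, that pool is a fairly steady background that dilutes the surface change. Meanwhile, continuing endocytosis moves surface receptors into acidic compartments, where they go dark and are no longer returned.

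So we divide 0.70 by 0.90 and get about 0.78, a drug-dependent loss of roughly 22% of the fluorescence. We can reasonably conclude that maintaining surface GluA1 in these cells depends on ongoing exocytosis, over tens of minutes, assuming the inhibitor acts as described. We shouldn't quote 22% as the exact surface loss, because internal fluorescence probably makes it an underestimate, and the curve doesn't give us an exocytosis rate directly. If we want the surface figure, a brief wash with membrane-impermeant pH 5.5 buffer before and after treatment will measure the quenchable surface component.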